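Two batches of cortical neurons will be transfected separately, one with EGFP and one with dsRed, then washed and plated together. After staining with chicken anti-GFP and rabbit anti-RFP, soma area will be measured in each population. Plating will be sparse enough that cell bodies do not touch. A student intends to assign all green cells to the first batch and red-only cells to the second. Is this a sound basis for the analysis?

Overlapping cells might confuse the assignment, but sparse plating removes that concern. Identity is, however, being read from two antibodies, and a probe that binds both targets can give one cell two labels. Some rabbit anti-RFP antibodies recognize EGFP, so EGFP-only cells look double-positive while dsRed-only cells stay red-only.

That misleads only when a double-positive cell could be taken to express both proteins. Here, separate transfection gives each cell at most one reporter. Green cells may well stain red, but they can only belong to the EGFP batch. The student should score every green cell as EGFP, score red-only cells as dsRed, and compare soma areas as planned.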